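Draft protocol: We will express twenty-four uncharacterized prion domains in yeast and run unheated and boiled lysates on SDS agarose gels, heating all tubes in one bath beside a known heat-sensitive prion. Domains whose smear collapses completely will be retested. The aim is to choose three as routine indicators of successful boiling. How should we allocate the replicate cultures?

Comments: Inadequate heating would be the usual worry, but the known prion would expose it. More interesting is that a strict pattern decides who gets retested, which excludes unusual true cases. A cytometry gate requiring the marker RORγt similarly loses Thetis immune cells that express little of it. Here, amyloids that withstand boiling, or migrate only after it, may well be dropped.

That would matter in a census of amyloids. An indicator, however, is wanted precisely for a smear that boiling abolishes, so recovering those domains could not change your choice. Spend no replicates on them.

1. Screen all twenty-four as drafted.
2. Retest those that collapse, using three independent cultures each.
3. Keep the three with the strongest smears and most consistent collapse.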